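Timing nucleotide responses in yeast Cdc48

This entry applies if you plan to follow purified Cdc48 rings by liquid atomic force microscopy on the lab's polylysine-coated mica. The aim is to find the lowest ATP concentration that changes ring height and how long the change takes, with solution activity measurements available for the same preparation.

1. Split the preparation between coated and uncoated mica. The channel rat P2X4 can look slow and insensitive on polylysine, for unsettled reasons, so Cdc48 needs checking.
2. Match buffer, dose, ATP delivery and scanning exactly, so that only the surface differs.
3. Include ATP-free runs to expose changes caused by imaging.
4. Compare both samples with solution activity, because both could lag. If they do, check pH, delivery and the protein first.
5. If only the coated rings lag, the coating is implicated. Reduce or replace it before reporting rates or doses.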